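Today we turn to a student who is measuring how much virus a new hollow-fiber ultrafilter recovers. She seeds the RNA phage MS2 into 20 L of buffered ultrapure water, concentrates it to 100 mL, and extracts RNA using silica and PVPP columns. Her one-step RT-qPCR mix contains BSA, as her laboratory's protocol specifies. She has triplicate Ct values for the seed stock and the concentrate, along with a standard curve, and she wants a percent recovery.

She should keep her mix and divide total copies recovered by total copies seeded. With natural waters, ultrafiltration concentrates humic substances that can outlast both columns. BSA may barely help there, so we would also add T4 gene 32 protein at 25 ng/µL. But notice what she filtered. Ultrapure water supplies no humic material, so she has little to gain. Even in environmental extracts, that protein's benefit varies between laboratories and needs testing. Her routine control, MS2 RNA spiked into a blank extract and into water, is enough to confirm normal amplification.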